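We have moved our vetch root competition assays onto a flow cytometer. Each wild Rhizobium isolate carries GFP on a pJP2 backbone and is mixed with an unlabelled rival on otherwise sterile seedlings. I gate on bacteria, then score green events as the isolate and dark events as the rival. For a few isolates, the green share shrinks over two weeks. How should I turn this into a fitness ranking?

Your dark gate may contain both strains. A sizeable minority of wild Rhizobium isolates readily lose pJP2 despite its RK2 par system, making good competitors look weak by fluorescence or selective plating alike.

Grow every labelled isolate alone on vetch for two weeks without antibiotic. Recover colonies nonselectively and patch at least 100 onto the vector's antibiotic to measure retention. Values near 100% need no correction for loss. For the others, plate the mixtures nonselectively, identify marker-free colonies by strain-specific PCR, and restore the isolate's portion to its share before ranking.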